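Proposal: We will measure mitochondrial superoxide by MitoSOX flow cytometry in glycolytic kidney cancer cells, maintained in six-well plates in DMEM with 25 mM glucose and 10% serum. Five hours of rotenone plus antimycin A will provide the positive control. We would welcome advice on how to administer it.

Review: Your stimulus would reach otherwise unchallenged cells, and some stimuli register only alongside a second disturbance. Laser flashes that leave undrugged mice unaffected can set them moving under a dopamine blocker, possibly by rousing them. The mechanism here differs: glucose probably maintains ATP and antioxidant defenses, so a sound assay could look broken.

These inhibitors may barely raise MitoSOX with glucose present, yet combined with its withdrawal can give a large increase that neither produces alone. Rinse twice with warm PBS, then give 0.5 µM rotenone and 100 µM antimycin in glucose-free DMEM containing glutamine, cystine and dialyzed serum. Not every laboratory sees this dependence, so first compare vehicle and inhibitors in both media, and keep the condition that clearly shifts the live-cell median.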